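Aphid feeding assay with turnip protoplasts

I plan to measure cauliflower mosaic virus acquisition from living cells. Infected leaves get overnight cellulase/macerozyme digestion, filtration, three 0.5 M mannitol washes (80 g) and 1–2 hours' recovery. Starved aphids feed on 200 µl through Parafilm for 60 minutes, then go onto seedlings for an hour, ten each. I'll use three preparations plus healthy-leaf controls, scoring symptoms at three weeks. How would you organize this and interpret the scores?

Suppose seedlings develop mosaic and healthy-leaf controls stay clean, yet the virus never came from living cells. The unseen step would be protoplast rupture, releasing virus into the medium. To mislead, that material would have to rival intact cells as a source. Three washes remove most virus freed during digestion, and later leakage is greatly diluted. Transmission also requires the P2 helper and P3-decorated virions, which an aphid puncturing a cell meets at high local concentration. Free virus is therefore unlikely to dominate in a largely viable preparation. Feeding aphids on the final supernatant would check this.

A false negative could arise if the cells settled beyond stylet reach, since protoplasts sink in mannitol within the feeding period. Placing the suspension above the membrane, with aphids feeding from below, turns settling into an advantage.

The plan should work as an acquisition assay. Run each preparation on a separate day with its healthy control, match cell densities, and check viability with fluorescein diacetate before and after feeding. Use an aphid-transmissible isolate, starve aphids for about an hour, and transfer them promptly to roughly 30–50 seedlings per preparation. Remove the aphids after inoculation and keep the plants insect-free. Report the fraction of symptomatic plants, P, for each preparation, and estimate per-aphid transmission as 1 − (1 − P)^(1/10), so that 40% of plants corresponds to about 5% per aphid. With clean controls, positive plants indicate acquisition from the protoplasts followed by successful inoculation. Scores near 100% would call for fewer aphids per plant.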